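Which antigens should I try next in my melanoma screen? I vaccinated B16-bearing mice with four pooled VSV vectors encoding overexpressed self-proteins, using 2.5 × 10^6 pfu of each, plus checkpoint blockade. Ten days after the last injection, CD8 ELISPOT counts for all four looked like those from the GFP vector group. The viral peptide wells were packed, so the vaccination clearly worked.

Keep those four for now. Self-antigen responses can grow between days 10 and 30, while antiviral responses would be contracting, and a quarter dose can leave a real responder undetectable early. Retest each vector alone at 10^7 pfu and decide about 30 days after the final injection. Harvest a blockade-only group and GFP controls matched for dose and blockade on that same day. Retain candidates with antigen-specific counts above the GFP controls. Evidence for this timing is narrow, so include a day 10 cohort and sample later if counts are borderline but climbing.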